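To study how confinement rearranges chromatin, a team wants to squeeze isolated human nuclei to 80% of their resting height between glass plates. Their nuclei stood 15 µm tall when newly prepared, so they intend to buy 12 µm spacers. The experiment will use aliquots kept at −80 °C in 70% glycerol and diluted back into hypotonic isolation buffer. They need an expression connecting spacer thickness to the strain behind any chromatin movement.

A gap g imposes strain 1 − g/h, where h is the height just before compression. A strain of 20% therefore requires g = 0.8h.

After this storage, height can remain about a third lower despite dilution. Thus h ≈ 0.67 × 15 ≈ 10 µm, giving g ≈ 8 µm. A 12 µm gap could leave most nuclei untouched.

The factor rests on limited evidence. Before ordering, measure at least 20 thawed nuclei by calibrated image stack, on glass, in the final buffer and at the working delay, and substitute those heights.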